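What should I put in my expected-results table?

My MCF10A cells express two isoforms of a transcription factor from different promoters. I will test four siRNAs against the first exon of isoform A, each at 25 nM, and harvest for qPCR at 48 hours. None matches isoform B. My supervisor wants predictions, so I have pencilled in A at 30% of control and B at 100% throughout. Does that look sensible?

Untargeted isoforms often move reproducibly after knockdown, even from another promoter. For B, write "may be above or below control, varying by siRNA, generally changing less than A." Some siRNAs will leave it alone, and the evidence is too limited for a numerical range. Expect uneven knockdown of A too.

Measure both isoforms for all four siRNAs across three independent transfections. Calculate each level as 2^(−ΔΔCt) against a non-targeting control and report A, B and A/B. Trust recurring shifts that exceed control variation, and keep siRNAs that clearly lower both A and A/B.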